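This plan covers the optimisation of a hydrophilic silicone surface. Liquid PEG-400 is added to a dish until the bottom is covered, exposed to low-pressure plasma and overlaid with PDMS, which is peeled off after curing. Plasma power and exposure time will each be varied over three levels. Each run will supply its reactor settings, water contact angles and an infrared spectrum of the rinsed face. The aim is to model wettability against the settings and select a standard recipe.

A model fitted to those records could blame the reactor for failures caused by liquid depth. Beyond about 50 μm of PEG, expect an incomplete skin and a hydrophobic peeled face. The likely, though unproven, cause is that the buckled skin has no floor within reach to bear the casting.

Depth will therefore be fixed before any setting is varied. Each dish will be activated in Ar/O2, weighed, flooded at 0.1 g/cm² and left inverted at about 35° under vacuum, initially for one hour. From the retained mass m in grams and floor area A in cm², we will calculate depth in micrometres as 10,000 × m/(1.123 × A). Draining will be adjusted until this gives 20–30 μm.

The primary analysis will use only runs meeting that criterion. We will also record whether each skin was matte and closed, and whether PEG bands appear near 2860 and 3100–3650 cm⁻¹. Angles around 115° without those bands will be classed as failed transfers. Because the depth window rests on limited evidence, we will verify it in our reactor by varying draining time at one plasma setting.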